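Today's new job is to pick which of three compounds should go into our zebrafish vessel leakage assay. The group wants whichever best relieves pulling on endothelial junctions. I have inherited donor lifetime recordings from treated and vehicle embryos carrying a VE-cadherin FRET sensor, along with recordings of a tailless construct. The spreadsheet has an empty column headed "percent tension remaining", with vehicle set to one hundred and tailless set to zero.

Every percentage depends on that zero. I expect tailless to have the shorter lifetime, as most truncated controls do. Still, this one can mislocalise, and a little evidence from mouse nuclear envelope sensors shows that controls can even read longer. That would flip my scale.

I'll start with the decays, because extra autofluorescence in treated fish could pass for relaxation. Where a whole field supports two exponentials, I'll fix its fast lifetime and instrument response, refit pooled junction photons, and use only the slow lifetime. The same automatic rule will trim every tail.

Next I'll see whether tailless sits at junctions, stays level across vessels and treatments, and averages below the sensor. I need donor-only fish, which should read longest. I also need Rho-kinase inhibition to lower the sensor's lifetime towards tailless, even partway, and a stretch test of mean and variance.

If tailless fails but the sensor responds to force, I'll drop the percentages and rank compounds by sensor shortening against vehicle, using embryo means. Any compound that shifts both constructs is suspect.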